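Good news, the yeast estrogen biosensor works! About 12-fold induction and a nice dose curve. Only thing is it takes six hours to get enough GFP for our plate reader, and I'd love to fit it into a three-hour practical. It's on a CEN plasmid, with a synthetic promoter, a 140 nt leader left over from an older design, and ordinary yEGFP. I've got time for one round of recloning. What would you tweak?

I'd replace the leader and the reporter together, using one synthetic fragment and leaving your working promoter alone.

- Swap the leader for about 25 to 40 nt of A-rich, unstructured sequence with no upstream AUG and an A at position minus three. Avoid UCC and ACCAC, which can creep into unstructured designs and may lower translation in yeast. If the old leader contains an AUG or a stable hairpin, this could be your biggest gain.
- Replace yEGFP with yeast-optimized mNeonGreen, which is brighter, matures quickly and usually works with GFP filters. Skip degradation tags, since they cost signal.

Keep the CEN backbone, as a 2-micron plasmid tends to add background and variability.

Before ordering, try an hourly time course with log-phase cells at an OD600 of about 0.5 to 1 in low-fluorescence medium lacking riboflavin and folic acid. Use black plates and subtract the signal from a strain without GFP. Medium background often hides early induction, so this alone might get you there. Spinning the cells down and reading them in a smaller volume of PBS also helps.

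Aim for a clear signal at two hours to leave time for setup. If you're nowhere near that and your reader does luminescence, spend the cloning round on the short leader plus NanoLuc, which is the safer bet for speed but needs substrate. As a fallback, induce a plate that morning for the students to read.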